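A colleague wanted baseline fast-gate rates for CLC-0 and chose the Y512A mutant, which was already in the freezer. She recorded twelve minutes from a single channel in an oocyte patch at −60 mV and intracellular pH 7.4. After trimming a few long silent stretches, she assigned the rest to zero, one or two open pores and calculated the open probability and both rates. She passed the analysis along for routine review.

The analysis needs another pass. Y512A still closes its slow gate frequently under these conditions, and some closures last under 200 ms, so trimming by eye misses them. They pass for fast closures, lowering the apparent open probability and opening rate. She should plot the cumulative zero-current dwell distribution semilogarithmically and fit the initial straight portion. Every zero-current event longer than five of those time constants, about 50 ms, should be removed, along with its entry and exit transitions, before she recalculates. For future recordings, C212S is a much cleaner background.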